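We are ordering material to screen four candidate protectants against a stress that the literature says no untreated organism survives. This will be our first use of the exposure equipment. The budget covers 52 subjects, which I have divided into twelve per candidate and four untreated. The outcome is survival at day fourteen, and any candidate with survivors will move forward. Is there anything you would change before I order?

Test only your best candidate, and randomize 26 subjects to it and 26 to a control group exposed at the same time.

Your present rule works only if untreated survival is essentially zero, which nobody has established on your equipment. A published lethal threshold can come from one death, and a repeat can leave many subjects alive even at a slightly harsher setting. All four candidates could then pass while doing nothing. Four dead controls would offer little reassurance, because that outcome is compatible with untreated survival of roughly half.

For 80% power at two-sided 5% significance, each group needs about 16p(1 − p)/d² + 2/d subjects. Here p is the mean of the two survival rates and d is the gap between them. Allowing for 50% survival without treatment and hoping for 90% with it gives 26. The 50% is only a planning assumption, since little is known about how often lethal conditions fail to transfer. Try other plausible rates, or do untreated runs first.

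Advance the candidate if it beats its concurrent controls by Fisher's exact test, and examine both groups with an injury measure selected in advance.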